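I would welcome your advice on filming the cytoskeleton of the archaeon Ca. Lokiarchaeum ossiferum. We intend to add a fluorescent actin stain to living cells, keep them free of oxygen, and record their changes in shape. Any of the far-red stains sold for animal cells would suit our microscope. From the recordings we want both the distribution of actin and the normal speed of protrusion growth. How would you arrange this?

Prepare two anoxic samples in uncoated glass chambers. Give one the original FastAct at 1:1,000 for at least three hours, then excite at 640 nm. In living L. ossiferum, it labels actin in bodies and protrusions, whereas SiR-actin and FastAct_X leave cells nearly dark. Accept the signal provided that probe-free cells and accompanying bacteria show none.

Leave the second sample unstained. This archaeon's protrusions grow very roughly half as fast in FastAct movies, for reasons still unsettled, so take your speeds from phase-contrast movies of that second sample.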